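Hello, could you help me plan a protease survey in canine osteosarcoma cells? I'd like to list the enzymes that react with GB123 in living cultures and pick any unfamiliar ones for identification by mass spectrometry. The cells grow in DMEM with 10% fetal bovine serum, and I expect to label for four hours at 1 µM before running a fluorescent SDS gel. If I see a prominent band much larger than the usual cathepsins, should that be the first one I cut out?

First find out whether labeling of that band requires the probe's warhead. Under the conditions you describe, human glioblastoma cells yield an intense band close to 66 kDa with GB123 and also with GB125, in which an unreactive amide replaces the warhead. It appears to be serum albumin, and it persists through SDS-PAGE. The observation comes from those human cells, so check your canine line directly.

Split one culture into three. Give the first GB123, the second GB125, and the third a cathepsin inhibitor followed by GB123. Keep the serum, labeling time and washes the same, then scan all three on one gel.

Compare the first two lanes before choosing anything to excise. A band that is strong in both is no evidence of a new protease, however bright it is. Use the third lane to recognize the cathepsins, which run considerably lower and lose their labeling. Record those individually, mark shared strong bands as background, and reserve your mass spectrometry time for unfamiliar bands that need the active probe.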